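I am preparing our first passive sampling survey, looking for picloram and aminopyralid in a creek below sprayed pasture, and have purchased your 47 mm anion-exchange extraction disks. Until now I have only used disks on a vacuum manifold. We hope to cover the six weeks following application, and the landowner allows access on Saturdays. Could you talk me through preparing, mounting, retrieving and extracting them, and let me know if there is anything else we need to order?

I would mount the disks behind membranes in Chemcatcher-type holders and run three consecutive 14-day deployments, changing them on Saturdays. Install the first just before spraying, with duplicates downstream and an upstream control. Add an earlier baseline deployment if possible.

You will need 47 mm holders, 0.2 µm polyethersulfone (PES) membranes, cages, stakes, cable, a temperature logger, solvents and standards, ideally including labelled ones. Do not skip the membranes: bare Empore-type anion-exchange disks can start deteriorating after about a week in fast water, becoming hard to handle and extract, so they suit only exposures of one to four days. Allow about 30 disks to cover duplicates at both sites, the baseline, field blanks and recovery tests. A second set of holders makes each changeover a simple swap.

Condition the disks on your manifold. A typical sequence is 10 to 20 mL each of acetone, methanol, water, 1 M sodium hydroxide and water again, but check the pack instructions. Soak the membranes in methanol overnight and rinse with water. Lay each wet disk in its holder, cover it with a membrane without trapping air, and tighten the ring. Keep the samplers chilled in ultrapure water so they never dry.

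Secure them in steady flow, clear of the bed and deep enough to stay submerged as the creek falls. Expose a field blank at each visit and record pH and conductivity, since dissolved salts can compete for exchange sites. On retrieval, rinse off silt, cap and transport cold, then remove the membranes and freeze the disks.

For extraction, start by adding surrogate, drying under vacuum and eluting with two 10 mL portions of methanol containing 2 to 5% formic acid, letting each soak. Evaporate at 40 °C and reconstitute for LC-MS/MS. Test this on spiked disks before deployment, because both herbicides bind strongly. If recovery is below about 70%, try more eluent or stronger acid.

The results will show presence and mass per disk. Average water concentrations require sampling rates for your configuration, ideally measured in creek water, which also checks that uptake stays linear for 14 days. Even covered disks can get halfway to equilibrium in about six days for some acidic herbicides, so check both of yours. If uptake flattens early, or fouling is heavy, change weekly and double the disk order.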